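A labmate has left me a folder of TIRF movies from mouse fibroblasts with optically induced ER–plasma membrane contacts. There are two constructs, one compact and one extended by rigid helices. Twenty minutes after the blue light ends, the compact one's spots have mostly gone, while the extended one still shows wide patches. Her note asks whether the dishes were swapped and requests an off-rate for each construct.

Nothing here makes me suspect a swap. She may have reasoned that a compact tether favors rebinding and ought to last longer, but that predicts the wrong ranking. Rigid extensions produce contacts that appear earlier, spread wider, fade more slowly and stop further from baseline.

That gives me something to check: the extended construct should also lead during illumination, with roughly as many contacts as the compact one. First I'll confirm equal light settings and select cells of similar expression, since abundant tether also makes wide patches.

An off-rate alone would miss half the story. I'll threshold the plasma membrane partner's images, take the contact area fraction and fit A(t) = P + (A_peak − P)exp(−k_off·t). Pinning P at the starting value A₀ would fold the leftover area into a distorted rate, so it stays adjustable. She'll get ln2/k_off alongside (P − A₀)/(A_peak − A₀).

Twenty minutes may not define the slower plateau, so I'll request a longer movie. For now I can say only that the patches outlast the recording.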